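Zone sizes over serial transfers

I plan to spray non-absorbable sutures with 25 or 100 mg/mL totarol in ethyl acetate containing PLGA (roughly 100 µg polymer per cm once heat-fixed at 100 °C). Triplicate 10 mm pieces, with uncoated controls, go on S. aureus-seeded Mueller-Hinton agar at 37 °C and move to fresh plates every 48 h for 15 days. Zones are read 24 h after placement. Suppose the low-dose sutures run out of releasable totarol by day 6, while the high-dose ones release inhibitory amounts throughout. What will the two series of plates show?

Let's picture a bacterium beside a newly placed suture. It starts dividing as the plate warms, while totarol leaves the coating and diffuses toward it. If enough arrives in the first several hours, that spot stays clear. Each transfer presents fresh bacteria and drug-free agar, so each zone reflects what the suture is releasing at that stage. We place pieces on days 0, 2, 4, 6 and so on, and read on days 1, 3, 5, 7 and onward to 15.

Could our bacterium be stopped by acid from the PLGA instead? Uncoated controls would not reveal that, so let's size it up. A piece carries about 100 µg of polymer, yielding roughly 1.5 µmol of acid on complete hydrolysis. Released at once into a tiny volume, that could matter. But hydrolysis takes weeks, giving perhaps a tenth of a micromole per plate, which diffuses into agar buffered by its amino acids and peptides. S. aureus tolerates mild acidity, and every transfer resets the exposure. We should expect no acid zone, as a PLGA-only piece could confirm.

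Now let's follow a totarol molecule. It is hydrophobic and spreads poorly through watery agar, so zones may be narrow, and four times the loading will not give four times the width. That limits how we compare sizes, but we have assumed the high dose keeps delivering inhibitory amounts.

We should therefore see zones around both coatings at first, probably larger at the high dose. Low-dose zones should shrink through days 1, 3 and 5, then be absent from the day 6 placement, read on day 7, onward. High-dose zones should persist through day 15, probably narrowing after the initial burst, while the lawn grows right up to uncoated sutures throughout.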